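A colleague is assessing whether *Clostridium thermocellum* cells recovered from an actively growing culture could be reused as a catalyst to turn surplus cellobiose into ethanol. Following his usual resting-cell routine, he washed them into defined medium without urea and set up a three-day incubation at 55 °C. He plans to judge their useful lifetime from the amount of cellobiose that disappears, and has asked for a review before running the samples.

This setup will probably undersell the catalyst. Lacking nitrogen, the cells stall after about a day, leaving around half the sugar, possibly because glycolysis needs ammonium. Repeat it with urea retained, sodium sulfate omitted and cysteine cut tenfold to 0.01 g/L. Allow about one doubling, then measure from the plateau. Base yields and rates on moles of cellobiose consumed minus half the moles of glucose released, and give rates by interval, since they decline. Evidence for this recipe is limited, so verify that products still rise on the second day.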